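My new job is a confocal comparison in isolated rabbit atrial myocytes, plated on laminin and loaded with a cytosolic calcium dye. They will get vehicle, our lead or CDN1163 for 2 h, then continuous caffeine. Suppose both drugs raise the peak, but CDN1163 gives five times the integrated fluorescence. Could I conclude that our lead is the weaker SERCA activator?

I'd be reading an accumulated signal as an amount delivered, and trusting the familiar drug to change only delivery. But a level also stays high when the exit narrows. An unrecognised effect on the exit would masquerade as superior efficacy.

While caffeine is present, the store can't retain calcium, and the main exit is Na⁺/Ca²⁺ exchange. CDN1163 might slow that route. What is established is narrower: in HL-1 cells, 2 h of it boosts the peak and shifts half-decay from about 3 s towards 50 s with dose, against 3–5 s for other activators. For rabbit cells that is only grounds for suspicion, but I could be demoting the cleaner drug.

So no, the area wouldn't justify that conclusion, and CDN1163 shouldn't define full activation. I'll compare baseline-subtracted peaks with vehicle from the same isolation. I'll also image for three minutes, at least every 2 s, and time each cell's fall to half amplitude. A taller peak with vehicle-like decay would support greater loading. If CDN1163 takes over twice as long as vehicle, my working threshold, I'll report its response as confounded.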